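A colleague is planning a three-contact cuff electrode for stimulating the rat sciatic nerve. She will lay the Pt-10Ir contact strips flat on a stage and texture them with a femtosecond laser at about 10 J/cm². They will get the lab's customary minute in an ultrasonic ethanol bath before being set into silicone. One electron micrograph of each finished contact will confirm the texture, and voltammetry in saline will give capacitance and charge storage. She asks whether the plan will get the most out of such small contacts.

Replace the ultrasonic bath after texturing with a CO₂-snow (dry-ice) jet. On Pt-10Ir lased at this fluence, one minute of ethanol sonication tears away parts of the texture up to about 10 µm long. It also leaves less capacitance, and generally less charge storage, than snow does. The contacts would still look well textured in her single micrograph, so she could easily blame a modest result on the laser settings.

The revised procedure has five steps.

1. Sonicate the blank strips to degrease them. There is no texture to harm at this point.
2. Mount the strips and fix the snow nozzle at about 30° to the stage.
3. Divide the pattern into segments. Lase one, spray it once it is finished, and continue until each contact is complete. Do not sonicate afterward.
4. On a spare strip, image identical locations before cleaning, after cleaning and after 45 voltammetry cycles in saline, looking for micron-sized features that disappear.
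5. Assemble the cuff, measure capacitance and charge storage, and record the cleaning method beside the laser settings.

She should keep the timing of the spray consistent. Spraying while the laser is writing gives higher capacitance and charge storage at this fluence, but it takes away about a sixth of the delivered energy and makes a smoother texture.

Snow removes the visible loose nanoparticles, and the surface shape is about as stable over short-term cycling as it is after sonication. The price is the loss of some pieces up to about 4 µm, along with charge storage that is generally lower than on an uncleaned contact.

Because the cuff will be implanted, she also needs shedding and long-term performance tests. It is possible, though untested, that some of snow's advantage comes from particles left in valleys, which could come loose later. She should build the bench prototypes with snow and run those tests before committing the implant batch.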